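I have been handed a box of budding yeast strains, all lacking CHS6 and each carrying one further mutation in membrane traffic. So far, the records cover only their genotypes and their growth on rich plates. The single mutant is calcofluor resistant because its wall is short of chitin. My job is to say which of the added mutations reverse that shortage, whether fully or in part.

The partial cases determine my design. My reflex would be YPD, with more dye if nothing shows. Yet a modest suppressor can look fully resistant there at 50 µg/mL, and at 100 µg/mL I could be scoring defects unrelated to chitin gain.

I will change the medium instead, to synthetic complete with 50 µg/mL calcofluor. Reportedly, cells build more chitin on it. The dye precipitates without buffer, so each liter gets 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, after cooling and before the dye.

I only know of support from a couple of mutants in YPH499, so I need a pilot. I want the smallest dose that sets the weak suppressor chs6Δ apl6Δ apart from chs6Δ and leaves the nonspecific control chs6Δ apl1Δ alone.

Then I will spot tenfold dilutions with and without dye, including wild type and chs6Δ, and look after two and three days at 30°C. Anything repeatedly more dye-sensitive than chs6Δ stays in. Those strains and any doubtful negatives get a chitin assay before I report.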